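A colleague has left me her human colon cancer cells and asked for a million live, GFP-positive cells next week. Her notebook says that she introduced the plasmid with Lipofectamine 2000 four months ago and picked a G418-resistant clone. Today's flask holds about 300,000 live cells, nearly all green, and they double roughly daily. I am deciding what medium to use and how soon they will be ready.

If I were doing a fresh lipofection that killed many cells, I would consider adding Q-VD-OPh just before the complexes and keeping it there, since blocking caspase-dependent apoptosis can improve survival and expression. These cells met the complexes four months ago, however, and are now a growing stable clone. There is no transfection injury left to prevent.

I will expand them in their usual medium. Two doublings should give about 1.2 million cells, so I will allow three days and check viability and fluorescence before handing them over.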